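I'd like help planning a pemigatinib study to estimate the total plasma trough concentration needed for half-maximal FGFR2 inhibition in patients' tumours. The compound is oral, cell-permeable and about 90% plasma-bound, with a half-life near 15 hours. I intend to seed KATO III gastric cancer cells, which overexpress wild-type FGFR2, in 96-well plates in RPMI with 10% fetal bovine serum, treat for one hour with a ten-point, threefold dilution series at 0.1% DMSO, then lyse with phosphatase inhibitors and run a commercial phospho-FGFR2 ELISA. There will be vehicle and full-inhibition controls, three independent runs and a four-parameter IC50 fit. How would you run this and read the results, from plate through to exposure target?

The important detail is that you want a total plasma concentration, but are measuring potency in 10% fetal bovine serum. Only unbound drug equilibrates with the cells. About 10% is free in patients' plasma, whereas your medium has roughly a tenth as much protein and will leave much more free. If bovine and human proteins bound it similarly, about half would be free in the well. Using that IC50 directly would set the target roughly fivefold too low, or up to tenfold if binding in the medium is negligible. That is large enough to change the design.

Keep your dilution series, one-hour treatment and constant 0.1% DMSO, but add a parallel arm with the cells in heparinised human plasma, as close to undiluted as practical. Pre-equilibrate the drug in each matrix, and centre the range so that both plateaus are covered despite the expected rightward shift. KATO III cells are partly non-adherent, so spin the plates before washing, then wash quickly in the cold and lyse with phosphatase inhibitors. Keep the ELISA within its linear range.

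Normalise each arm to its own vehicle and full-inhibition controls, fit each run separately, and report the geometric mean IC50 with its confidence interval. The plasma IC50 is your direct estimate of the total concentration required. As a cross-check, measure the unbound fraction in medium by equilibrium dialysis, multiply the medium IC50 by it, and divide by 0.1. For illustration, 2 nM with half unbound corresponds to 10 nM total in plasma.

Use the plasma-adjusted value as the steady-state trough target. With a 15-hour half-life and daily dosing, peaks will be roughly three times the trough, so inhibition should be at least half-maximal throughout the interval. This remains an estimate that assumes unbound concentrations in tumour and plasma are similar.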